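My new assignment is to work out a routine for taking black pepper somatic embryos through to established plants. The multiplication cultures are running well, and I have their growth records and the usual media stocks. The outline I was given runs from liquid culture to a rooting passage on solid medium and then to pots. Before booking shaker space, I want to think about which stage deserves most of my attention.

The conversion sugar deserves it, because it largely sets the roots these plants take into soil. If I default to 3% sucrose, I should expect weak taproots and about half the plantlets dying, even after charcoal medium. So I will substitute 3% glucose in hormone-free liquid Schenk and Hildebrandt medium and pot the thick-rooted plantlets directly. Nearly all should live under controlled hardening. This rests on one laboratory's work, so I will check root thickness and final survival with at least three flasks of each sugar before scaling up.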